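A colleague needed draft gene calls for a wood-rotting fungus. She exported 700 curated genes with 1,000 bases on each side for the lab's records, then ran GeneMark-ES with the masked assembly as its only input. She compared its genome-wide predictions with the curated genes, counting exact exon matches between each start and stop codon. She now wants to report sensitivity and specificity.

Her analysis can go ahead as it stands. Flank length needs tuning when a finder such as SNAP or GlimmerHMM learns from exported genes, because the surrounding DNA then becomes training data and programs react differently to it. Here the only input was the assembly. GeneMark-ES trained itself and never read her export, so cutting different flanks would change no prediction. She should report correct exons divided by reference exons as sensitivity, and correct exons divided by predicted exons within those same gene spans as specificity.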